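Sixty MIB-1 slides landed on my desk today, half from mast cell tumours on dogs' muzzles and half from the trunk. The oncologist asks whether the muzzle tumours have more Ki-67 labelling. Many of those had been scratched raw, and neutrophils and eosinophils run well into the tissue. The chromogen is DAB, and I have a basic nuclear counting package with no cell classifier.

Most people would set a single brown threshold and compare percentages, assuming that leukocytes could only drag the muzzle scores down. I could manufacture a site effect that way. Granulocytes commonly carry a light nonspecific tint, and against a slowly proliferating tumour they can add proportionally more positives than negatives. Switching to positives per area wouldn't remove them.

Instead, I'll compare the number of dark nuclei per mm² of tumour. My outlines will skip raw surfaces, adnexa, large vessels and lymphoid aggregates. Using central mean DAB, with zero as darkest on the 255 scale, my first boundaries will be 70, 120 and 170 between strong, moderate, weak and negative. The scratched tumours are where I'll calibrate: lobed granulocyte nuclei have to fall outside strong while unmistakably labelled mast cell nuclei remain.

I'll also grade inflammation relative to tumour cells as under 1%, 1–10% or over 10%, then repeat the comparison without the unreliable top group. If few muzzle cases remain, I'll say that I can't separate site from inflammation. Hand counts, percentages and all four classes will accompany the result, because dark staining probably favours tumour cells but also misses some.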